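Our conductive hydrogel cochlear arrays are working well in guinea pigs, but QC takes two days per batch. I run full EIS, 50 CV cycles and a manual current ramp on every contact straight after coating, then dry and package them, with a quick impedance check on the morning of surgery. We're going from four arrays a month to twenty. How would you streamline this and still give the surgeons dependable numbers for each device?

Move your main test to after drying, sterilisation and rehydration, and make it shorter. Drying and ethylene oxide sterilisation tend to lower the charge injection limit of PEDOT/PVA-taurine even when CV area looks unchanged, so your current numbers may overstate what the surgeons receive. Other coatings and sterilisation methods may behave differently, so ramp a few of your own arrays before and after processing to size any loss.

Straight after coating, just inspect and measure 1 kHz impedance on every contact. Check your old CVs for where they stop changing and cut the cycles to that, perhaps five to ten. The cycling also helps clear residual monomer, so keep a batch soak.

On each finished array, rehydrate aseptically for a fixed time, then record impedance and one voltage transient per contact at the surgical pulse width and about 1.5 times the maximum planned current. Require polarisation to stay above −0.6 V against Ag/AgCl, and ramp only the failures. A multiplexer and script will save the most time. If sterile testing is impractical, test after a dry and rehydrate cycle, and reduce the verified current by the proportion of injection limit that a companion array loses on sterilisation.

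Reserve full EIS, CV and ramps for one fully processed spare per batch. Run both schemes for two or three batches to set limits from sterilised arrays and confirm the short one catches the same rejects.

Keep the surgery morning check, and give the surgeons a card listing usable contacts, impedances and verified post-sterilisation current with its pulse width, noting that limits in the cochlea will be lower than in saline.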